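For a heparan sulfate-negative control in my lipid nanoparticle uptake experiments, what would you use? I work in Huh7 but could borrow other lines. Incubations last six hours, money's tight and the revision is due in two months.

I'd borrow CHO pgsD-677 and its parent, CHO-K1. The mutant cannot make heparan sulfate, so it stays negative throughout a six-hour incubation and costs almost nothing. If only pgsA-745 is available, that works too, but it also lacks chondroitin sulfate. Heparinase pretreatment alone is less suitable because heparan sulfate returns over several hours.

Borrow some 10E4 antibody too, and confirm the phenotype by flow cytometry on EDTA-detached cells, on arrival and alongside your experiments. Even low-passage mutant stocks can contain heparan sulfate-positive cells that take over within weeks, so equal uptake is inconclusive without this check. If you see a positive subpopulation, borrow another stock or subclone straight away, allowing three to four weeks.

Grow both lines in Ham's F-12 with 10% serum and test at about 70% confluence, using three particle doses in three independent experiments. Keep the serum lot and any added ApoE identical, since ApoE binds both heparan sulfate and LDL receptors. Measure labelled particle uptake by flow cytometry after washing and trypsinising, with a 4°C control to estimate remaining surface signal. Reporter expression alone also reflects endosomal escape.

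To connect the result to Huh7, grow those cells in sodium chlorate for 48 hours, starting around 30 mM, and keep it present during uptake. It works best in low-sulfate medium with dialysed serum. Include a matched sodium chloride control and check viability and 10E4 staining. Describe these cells as undersulfated, since chlorate reduces sulfation generally and leaves the chains in place. Heparin competition at 10 to 100 µg/mL is another cheap supporting test, though it also interferes with ApoE binding to LDL receptors.

If the reviewer specifically wants removal in Huh7, use heparinases I and III instead, at about 10 mIU/mL each for one to two hours beforehand. Replenish them during uptake and verify depletion at six hours. An EXT1 knockout would be cleaner, but I'd only count on it within two months if someone can lend you a validated line.

Whichever you use, add a one-hour time point, because uptake through other routes can mask a heparan sulfate contribution by six hours.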